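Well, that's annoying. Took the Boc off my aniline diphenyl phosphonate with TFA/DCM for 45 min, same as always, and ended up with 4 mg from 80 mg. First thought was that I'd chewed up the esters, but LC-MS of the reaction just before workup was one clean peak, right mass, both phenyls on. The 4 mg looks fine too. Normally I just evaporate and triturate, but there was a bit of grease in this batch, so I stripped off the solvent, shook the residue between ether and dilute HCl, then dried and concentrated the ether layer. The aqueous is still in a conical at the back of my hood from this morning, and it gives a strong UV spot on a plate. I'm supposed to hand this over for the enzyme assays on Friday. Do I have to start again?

No, your product is almost certainly in that conical. The HCl kept the aniline protonated, so it went into the water while the ether took the grease. Diphenyl phosphonates generally tolerate a few hours in dilute acid, but recover it today. A quick LC-MS will confirm that the UV spot is intact product.

Chill the solution in ice, add ethyl acetate and stir in saturated sodium bicarbonate slowly until the pH is 7 to 8. Avoid hydroxide or carbonate, which can cleave the phenyl esters. Separate promptly, extract twice more, then wash with brine, dry over sodium sulfate and concentrate at about 30 °C. Keep the aqueous until its UV spot has gone and you have weighed the product. Full recovery would be roughly 60 to 65 mg of free base, depending on your molecular weight.

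If the molecule also carries a strongly basic group, such as an amidine, or refuses to extract, freeze-dry the acidic solution to get the hydrochloride instead. Should LC-MS show some monoester, the bicarbonate extraction ought to leave it behind.

Check purity by LC-MS and NMR, and tell the assay team which form they are getting, since your usual TFA salt has a different formula weight. You should be fine for Friday.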